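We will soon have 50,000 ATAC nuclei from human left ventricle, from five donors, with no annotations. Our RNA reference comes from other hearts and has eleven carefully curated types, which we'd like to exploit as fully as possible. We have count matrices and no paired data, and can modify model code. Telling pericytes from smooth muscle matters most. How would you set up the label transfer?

With good labels on one dataset and none on the other, the important decision is when the model gets to see them. If it sees them while it is still learning to overlay the datasets, it has two jobs that can compete. The likely trouble, though this is unproven, is that it separates the labeled groups along directions that mean little in the other measurement.

For you, the temptation is to edit the model so that a classifier drives pericyte and smooth muscle transcriptomes apart. Their chromatin profiles need not split along that line. You could end up with a more convincing RNA plot and more pericyte peaks credited to smooth muscle, and you have no ATAC annotations to reveal it.

So hold the labels back until integration is over. Adding an RNA cross-entropy term usually leaves transfer no better, and it tends to harm GLUE even on types that both datasets contain. The effect depends on the method, with scDML benefiting, so it is a change that has to be validated on ATAC cells.

Run GLUE or bindSC unmodified, supplying peaks and prior peak–gene relationships, and don't binarize the counts. Then freeze the embedding, fit a nearest-neighbor classifier to the RNA cells with about 30 neighbors, and use it to assign your eleven types to the nuclei.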